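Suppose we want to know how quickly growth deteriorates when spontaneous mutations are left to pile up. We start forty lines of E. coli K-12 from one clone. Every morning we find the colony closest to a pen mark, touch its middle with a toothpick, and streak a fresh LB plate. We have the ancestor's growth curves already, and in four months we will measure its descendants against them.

The pen mark chose the colony fairly, but what chose the cells? Our toothpick did. A colony's starved middle is thought to favor survivors, while its rim favors fast growers. Return to the middle daily and you can breed slower, more stress-tolerant lines, exaggerating the very decline we came to measure. Move to the rim and you understate it.

So take everything. Keep marking plates before inoculation. At the same colony age each day, lift the nearest isolated colony whole, rim included, avoiding its neighbors. Vortex it in 1 mL of sterile phosphate-buffered saline until the clumps are gone, and streak promptly at a dilution you have found gives separate colonies. Now each living cell has the same chance of becoming the next founder.

Every so often, plate dilutions to count viable cells per colony, N, and express the decline per generation, allowing about log₂N generations per transfer.

Faster mutants will still gain while colonies grow. Also, evidence for the location effect is narrow, so to learn its size here, carry some toothpick lines alongside.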